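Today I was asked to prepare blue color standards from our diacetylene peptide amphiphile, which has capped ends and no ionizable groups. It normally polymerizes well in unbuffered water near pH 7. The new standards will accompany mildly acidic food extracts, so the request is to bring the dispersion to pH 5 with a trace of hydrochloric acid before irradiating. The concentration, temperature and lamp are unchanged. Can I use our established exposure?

The detail that matters is that this molecule has nothing to protonate over this range. With carboxylate-bearing amphiphiles, acid removes charge and can promote gelation while reducing polymerization, apparently through altered packing. For those, I would start neutral and screen pH by polymer absorbance.

Here the charge is the same at pH 5 and 7, and the trace of acid adds very few ions, so that mechanism is absent. I'll adjust the pH as requested, use our established exposure, and take the routine spectrum before handing over the standards.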